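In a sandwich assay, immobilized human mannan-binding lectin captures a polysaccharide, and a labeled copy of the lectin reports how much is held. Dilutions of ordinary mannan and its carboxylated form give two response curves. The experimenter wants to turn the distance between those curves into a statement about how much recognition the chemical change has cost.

Write the unsaturated, blank-corrected signal as f(a × c), where c is concentration and a is binding activity. Equal signals then give R = c(oxidized)/c(native) = a(native)/a(oxidized).

Raising calcium from 5 to 30 mM or above can increase a(oxidized) while leaving a(native) unchanged, although calcium already dwarfs the carboxylates. Consequently, R at 5 mM can overstate the damage.

Titrate both polymers at 5, 30 and 100 mM, maintaining each level throughout, and extend until R plateaus. Expect incomplete recovery. That plateau is the loss calcium cannot reverse. Evidence is narrow, so measure your own pair.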